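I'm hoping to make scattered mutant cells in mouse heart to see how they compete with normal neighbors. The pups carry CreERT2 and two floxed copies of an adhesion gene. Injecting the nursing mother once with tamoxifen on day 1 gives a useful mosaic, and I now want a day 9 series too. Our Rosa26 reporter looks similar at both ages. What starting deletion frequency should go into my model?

Use a frequency measured at the adhesion gene itself for each induction day. Reporters may not follow your target, and measured kidney deletion can drop tenfold or more over this interval. Whether heart does so needs checking.

Design the day 9 measurement for about 1%. Run calibrated droplet PCR across the recombined junction at both ages, accumulating at least 100 positives, and divide junction copies by flanking copies to obtain the deleted allele fraction. Counting loss of the floxed segment alone could understate deletion, since excised circles may remain.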